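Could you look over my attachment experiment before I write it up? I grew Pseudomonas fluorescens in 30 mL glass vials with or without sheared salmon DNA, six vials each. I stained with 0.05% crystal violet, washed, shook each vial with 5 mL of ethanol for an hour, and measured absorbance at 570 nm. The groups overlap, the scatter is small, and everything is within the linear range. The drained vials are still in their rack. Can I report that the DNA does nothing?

Keep that rack, because part of your answer may still be on the glass. Added DNA could change how firmly the attached layer holds crystal violet. Treated vials could then bind more dye yet release about the same amount into ethanol. Small scatter and linear readings tell you nothing about dye that never entered the cuvette.

1. Look at the vials against white paper and note any difference in color.
2. Put 5 mL of 10% (v/v) acetic acid into all twelve, even those that look clean, making sure it reaches the entire ring.
3. Shake gently for an hour, then read at 570 nm against acetic acid. If color persists, repeat for every vial until readings approach the blank.
4. Run uninoculated vials with and without DNA through the whole procedure as blanks.
5. Report the ethanol and acid comparisons side by side.

To get totals, convert each fraction to dye mass using standards in its own solvent. Call staining unchanged only if the confidence interval for the difference in totals excludes a meaningful effect. Crystal violet also binds DNA, so any claim about cell numbers needs an independent count.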